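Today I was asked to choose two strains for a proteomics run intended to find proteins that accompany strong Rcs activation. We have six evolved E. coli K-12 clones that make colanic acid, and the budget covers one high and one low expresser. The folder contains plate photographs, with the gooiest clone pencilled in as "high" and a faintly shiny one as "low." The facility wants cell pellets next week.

Both labels rest entirely on colony appearance. Gooeyness can mostly reflect released polymer, so my "low" clone might hold its capsule and have much higher expression. That would invert the whole protein comparison. The evidence is too narrow to justify just swapping labels.

I will choose after measuring *wza* and *rprA* by RT-qPCR in all six under the proteomics growth conditions, relative to 16S rRNA and then the ancestor. Before either harvest, I will check for cloudy supernatants, since encapsulated cells may resist spinning down and never reach the facility.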